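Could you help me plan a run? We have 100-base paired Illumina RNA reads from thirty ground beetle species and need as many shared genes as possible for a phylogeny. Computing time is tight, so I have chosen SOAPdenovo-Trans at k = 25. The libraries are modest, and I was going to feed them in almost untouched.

With that assembler and k-mer, barely trimmed reads could halve your conserved gene recovery, although they would suit Trinity or Trans-ABySS. Correct each library with Rcorrector, then use Trimmomatic for adapter removal followed by SLIDINGWINDOW:4:15 and MINLEN:30. Sacrificing about one read in four is acceptable.

This advice rests on limited plant data, so pilot one beetle first, scoring light and strict trimming with BUSCO. Include Trinity, plus SOAPdenovo-Trans at k = 21 and with multiple k-mers on the strictly trimmed reads, since these can do as well as Trinity or better.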